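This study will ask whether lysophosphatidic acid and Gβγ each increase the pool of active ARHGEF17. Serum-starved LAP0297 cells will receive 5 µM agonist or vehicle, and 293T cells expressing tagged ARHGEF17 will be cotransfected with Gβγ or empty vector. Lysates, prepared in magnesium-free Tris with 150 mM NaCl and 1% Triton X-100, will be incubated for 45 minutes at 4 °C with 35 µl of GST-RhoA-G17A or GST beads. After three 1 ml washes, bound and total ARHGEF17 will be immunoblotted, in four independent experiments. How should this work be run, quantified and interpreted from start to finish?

A wrong answer despite clean GST controls would most plausibly arise at lysis. ARHGEF17 associates with actin, so stimulation could change its Triton solubility, or its activated state could decay during incubation. Normalising to the cleared lysate largely handles the first, and one blot of the pellets would expose a major shift. Cold, prompt handling with inhibitors limits the second, which would tend to shrink a response. Neither is likely to create a consistent increase.

Capture of other exchange factors matters little. RhoA-G17A mimics nucleotide-free RhoA and binds many active RhoA exchange factors, but the immunoblot identifies ARHGEF17 specifically. Competitors would have to nearly saturate the beads, which is unlikely with excess bait. Magnesium-free buffer suits this interaction.

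The plan can therefore proceed. Starved LAP0297 cells should be stimulated over a short time course, roughly 1 to 15 minutes, with matched vehicle. The 293T cells should receive equal total DNA, with Gβγ expression confirmed. Cells are lysed cold with protease and phosphatase inhibitors, lysates are cleared, inputs are saved, and equal protein is incubated with equal bait before three quick washes. Unsaturated bands are quantified as bound signal, minus GST background, divided by input. Each ratio is compared with its same-experiment control, using paired log ratios across the four experiments.

A reproducible rise means that the treatment enlarges the pool of active, RhoA-binding ARHGEF17. Rises in both systems would not establish that Gβγ acts directly or mediates the agonist response; the latter requires pertussis toxin or a Gβγ scavenger during stimulation.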